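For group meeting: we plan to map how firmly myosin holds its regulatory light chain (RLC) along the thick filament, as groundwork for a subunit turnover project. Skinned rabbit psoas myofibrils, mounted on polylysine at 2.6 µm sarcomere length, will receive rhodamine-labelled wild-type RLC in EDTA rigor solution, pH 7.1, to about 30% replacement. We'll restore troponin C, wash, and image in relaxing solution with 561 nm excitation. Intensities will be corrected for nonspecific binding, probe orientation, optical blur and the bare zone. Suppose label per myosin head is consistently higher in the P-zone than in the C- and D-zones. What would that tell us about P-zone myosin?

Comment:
We would be tempted to say that P-zone myosin holds its RLC more loosely, perhaps because it lacks MyBP-C. The D-zone lacks MyBP-C too, however, so we would need something else that singles out the heads nearest the bare zone. Imaging is an unlikely source, since we already correct for orientation, blur and nonspecific binding, and 30% replacement should leave little rhodamine self-quenching.

EDTA loosens RLC by removing divalent cations, and it strips troponin C as well. We restore that before imaging, and its loss offers no obvious reason for label to favour one stretch of thick filament. The absence of ATP is more consequential, because in rigor nearly every head that can reach actin binds it. Relaxing the myofibrils afterwards releases those heads but preserves whatever labelling pattern formed while they were attached.

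So which heads can reach? At 2.6 µm, each Z-line is 1.3 µm from the M-line, and rabbit psoas thin filaments are about 1.1 µm long. Their tips therefore stop roughly 0.2 µm from the M-line, close to where the P-zone meets the C-zone. During exchange, most P-zone heads would be free while C- and D-zone heads would be bound to actin. Attachment of both heads strains and constrains the neck region where RLC sits, which could readily alter exchange, although some labs see preferential labelling outside overlap and others do not. At partial replacement, a difference in rate becomes a difference in brightness, and none of our corrections removes it.

We would therefore read the result as faster exchange in that region under these conditions, without concluding that P-zone myosin has an intrinsically weaker grip. We are confident that zone and overlap are confounded, though less sure how much of the enrichment attachment would explain. Our one addition will be to repeat the exchange at about 3.2 µm, where much of the C-zone is also uncovered. A bright band that widens with the retreating thin filaments would implicate actin binding, while one confined to the P-zone would support a real local difference.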